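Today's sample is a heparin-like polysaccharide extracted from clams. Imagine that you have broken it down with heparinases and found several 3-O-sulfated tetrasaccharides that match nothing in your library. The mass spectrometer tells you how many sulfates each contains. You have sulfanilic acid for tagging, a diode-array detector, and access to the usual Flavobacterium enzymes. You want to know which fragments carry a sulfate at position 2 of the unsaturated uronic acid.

A 3-O-sulfated tetrasaccharide can have a perfectly free terminal 2-OH and still defeat Δ4,5-glycuronidase. You have learned that 2-O-sulfate blocks this enzyme, and it does, but you cannot run that logic backward. Be prepared for half or more of the fragments with a free position to survive as well. Watching a standard digest tells you nothing about their susceptibility.

So we ask an enzyme that removes the group in question, Δ4,5 2-O-sulfatase. Save some digest before you tag. Then dilute 100 µL of the tagged material three- to fivefold into 5 mM sodium phosphate, pH 7.0. Add 20 milliunits of sulfatase, with no other enzyme, and wait 24 hours at room temperature. Set up an untreated tube too, and a known 2-O-sulfated tetrasaccharide if you own one.

Now overlay your LC-MS runs, watching the tag at 265 nm. What counts as a positive? One peak falls, and another, 79.96 Da lighter, rises. For a doubly charged ion, that is 39.98 in m/z after adduct correction. The two must elute at different times, or you may just be knocking off sulfate in the source. Check whether an old peak has grown, and pair isomers by what is lost and gained, preferably across fractions of different composition. A peak that only partly converts may hide two isomers. One that stays put probably has a free hydroxyl.

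Then fetch your untagged material. Terminal 2-O-sulfation pulls its maximum, near 232 nm, about 2 nm shorter. That is tiny, so record both kinds of reference identically. When spectrum and sulfatase agree, assign the position. Otherwise, write "tentative." Glycuronidase cleavage in another tube supports a free hydroxyl, but never demand it of your desulfated product.

Remember that you have settled one position, and only on unsaturated ends. The failure rate is rough, and the tag's influence is unknown, so take any important new clam structure to NMR.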